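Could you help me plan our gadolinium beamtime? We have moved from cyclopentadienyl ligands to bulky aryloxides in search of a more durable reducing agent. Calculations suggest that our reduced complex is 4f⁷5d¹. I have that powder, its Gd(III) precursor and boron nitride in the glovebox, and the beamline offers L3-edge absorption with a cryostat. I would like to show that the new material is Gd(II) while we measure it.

Your best prospect is a faint shoulder on the rising edge. A 5d electron lowers the white line, the main absorption peak, by only about 0.2–1 eV, so peak position alone will be unconvincing. In tris-cyclopentadienyl complexes, the trivalent shoulder vanishes on reduction to 4fⁿ5d¹. That fingerprint is established in only one ligand family, so you must validate it for aryloxides.

1. Prepare the product, the precursor and a 1:1 mixture. Characterize the product independently, including by UV-vis.
2. Measure all three with identical settings and a simultaneous calibration foil. Use vacuum, an unfocused beam and 100 K or below, because a focused beam at room temperature can oxidize such compounds in seconds.
3. Normalize the spectra and compute d²μ/dE² with a common grid and smoothing. Smooth only enough to make the precursor's features repeat between scans.
4. Search the precursor for an extra minimum roughly 2–3 eV below its white-line maximum, separate from the peak's own minimum. If your precursor has no such shoulder, this test cannot judge your product.
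5. Confirm that the mixture shows a weakened minimum. Its absence from the product at comparable noise then supports predominantly Gd(II), while a remnant suggests Gd(III). Compare the first and last scans for ingrowth.
6. Locate each white-line maximum from dμ/dE = 0 and check that the product's lies slightly lower.
7. Recover some product without air exposure and repeat the UV-vis. This is only semiquantitative, since recovery loses material, boron nitride scatters light and insoluble products go unseen.
8. Expose the remainder to air and rescan. The peak should reach the trivalent position. Look for the shoulder too, although decomposition products may lack it.

Report the outcome qualitatively. No detection limit is established, so a percentage would require a series of known mixtures.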